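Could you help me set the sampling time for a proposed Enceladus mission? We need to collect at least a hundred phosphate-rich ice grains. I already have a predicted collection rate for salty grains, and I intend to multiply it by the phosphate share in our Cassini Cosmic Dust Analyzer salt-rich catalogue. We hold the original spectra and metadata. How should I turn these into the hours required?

Settle the share first, or you may budget almost three times the hours needed. Cassini's Na⁺-triggered records miss sodium, apparently excluding phosphate grains from your catalogue, although cluster peaks keep chlorides and carbonates in. Tabulate subtype by trigger. If phosphate is strongly tied to impact triggering, calculate p = phosphate count/salt-rich count entirely within that mode. Expected hours are then 100/(p × hourly salty-grain rate). Keep the whole-catalogue share as your pessimistic case, because few events support this explanation. Test it by reclassifying impact-triggered records with everything through Na⁺ deleted.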